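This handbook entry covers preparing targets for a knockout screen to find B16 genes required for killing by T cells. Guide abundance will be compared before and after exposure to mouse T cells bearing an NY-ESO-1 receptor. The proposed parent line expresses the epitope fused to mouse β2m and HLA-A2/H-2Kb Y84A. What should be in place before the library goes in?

Mouse β2m with Y84A would leave this screen without antigen-specific selection. On B16, that trimer, like its disulfide-trap counterpart, draws no response from T cells that readily kill pulsed targets.

1. Rebuild with the human β2m leader, human β2m, native Y84 and H74L. The combination works, and its essential features remain unidentified.
2. Compare killing with peptide-pulsed B16 expressing the untethered hybrid, pretreating both with IFN-γ. Specific killing of pulsed cells alone implicates the construct rather than the receptor.
3. Add the library once the trimer line is specifically killed, because selection depends on it.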